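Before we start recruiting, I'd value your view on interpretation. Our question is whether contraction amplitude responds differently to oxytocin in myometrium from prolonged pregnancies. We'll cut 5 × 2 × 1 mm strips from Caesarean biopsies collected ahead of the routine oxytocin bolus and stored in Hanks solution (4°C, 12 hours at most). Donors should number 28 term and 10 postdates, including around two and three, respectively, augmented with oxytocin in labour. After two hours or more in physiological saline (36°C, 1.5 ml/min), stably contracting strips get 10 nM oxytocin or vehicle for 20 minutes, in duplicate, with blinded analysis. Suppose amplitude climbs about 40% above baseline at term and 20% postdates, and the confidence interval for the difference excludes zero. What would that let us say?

Let's first ask what else separates our groups. Oxytocin in labour can desensitise receptors, and we can't assume that cold storage and washing reverse it. It affects about 7% of our term donors but 30% postdates, so it pushes in the direction we see. Suppose, at the extreme, that augmented tissue doesn't respond at all. The remaining donors would then average 40 × 28/26, or about 43%, against 20 × 10/7, or about 29%. We'd keep roughly 14 of our 20 points, so augmentation is unlikely to explain the gap, although seven postdates donors would give us a wider interval.

Next we look at the denominator, since a stronger baseline makes the same added force a smaller percentage. For equal increments to produce our result, postdates baselines would have to be double those at term. We have no reason to expect that, and our traces will show it directly.

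So, with vehicle drift subtracted and donors as our units, we could say that postdates myometrium shows a smaller relative amplitude response to 10 nM oxytocin in vitro, about half that at term. We'd also report absolute forces and the comparison without augmented donors. One concentration won't separate lower sensitivity from a lower maximum, or tell us that the difference caused the prolonged pregnancy.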